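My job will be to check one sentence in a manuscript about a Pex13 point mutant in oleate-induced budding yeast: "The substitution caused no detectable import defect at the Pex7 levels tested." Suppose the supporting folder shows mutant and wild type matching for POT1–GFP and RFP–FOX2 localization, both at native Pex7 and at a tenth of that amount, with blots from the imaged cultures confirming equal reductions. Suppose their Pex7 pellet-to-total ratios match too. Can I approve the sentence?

What would make me distrust a negative result like this? I have Pex13 ∆2–13 in mind. In oleate-grown yeast, that KPWE deletion passes for wild type when Pex7 is plentiful, but PTS2 import suffers badly once Pex7 falls about tenfold. It also collects extra Pex7 in the membrane fraction. If I had only pictures taken at native expression, I would ask for more work.

This folder already holds that work, so I can go through it as I would any other set of figures.

First, I match the sentence to the images. Mutant and wild type are compared at both carrier levels, and they agree at each. The low level is the one at which the KPWE deletion gives itself away.

Second, I look at the cargoes. POT1–GFP depends on Pex7, so it tests the relevant pathway, and RFP–FOX2 provides the PTS1 control. Neither distinguishes the strains.

Third, I read the blots. They come from the cultures that were imaged and show the same drop in both strains. The mutant cannot have passed simply by keeping more Pex7 than its control.

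Fourth, I compare pelleted Pex7 with total Pex7. The ratios agree, so there is no sign of carrier building up on or in the organelles. With no enrichment to explain and no claim about which side of the membrane Pex7 occupies, I have no reason to request protease protection.

Last, I weigh the wording. The authors say that no defect was detectable at the levels tested. They do not say that the residue has no function under any condition. Their statement holds whether the substitution is entirely harmless or has some effect outside these assays.

The usual reading is the right one here, and another round of depletion would only repeat what is in the folder. I will approve the sentence as written.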